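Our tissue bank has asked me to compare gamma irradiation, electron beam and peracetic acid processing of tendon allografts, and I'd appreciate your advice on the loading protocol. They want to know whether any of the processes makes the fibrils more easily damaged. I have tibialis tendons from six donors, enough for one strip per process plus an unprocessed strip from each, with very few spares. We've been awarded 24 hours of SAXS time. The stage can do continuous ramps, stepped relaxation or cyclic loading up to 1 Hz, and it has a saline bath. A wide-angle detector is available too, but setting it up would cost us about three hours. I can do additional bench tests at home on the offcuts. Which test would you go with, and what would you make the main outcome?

I'd use load-unload cycles of increasing amplitude, ending in failure, and skip the wide-angle detector. Reloading reveals lasting damage, which a single ramp cannot, and fatigue lives are too scattered for six donors. Allowing four hours for setup and four for mishaps leaves 40 minutes per strip, including mounting.

Measure the cross-section, preload to 0.5 MPa in saline and precondition with ten cycles to 1%. Then load at about 0.2% per second to 2%, 4%, 6% and onwards, unloading and resting for two minutes between cycles. Take short exposures during each ramp and at preload after each rest. Track tissue strain with surface markers, since grip slip mimics damage. Establish a safe exposure on an offcut and move between spots, as the beam adds its own radiation damage.

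Make the main outcome the percentage fall in the slope of fibril strain against tissue strain after a fixed overload, provisionally 8%, fitted over the same stress range before and after. This measures lost ability to load the fibrils, with each strip as its own baseline. It can also reflect slippage between fibrils, so use residual D-period change and peak broadening to support damage within them. Compare each process with its donor's control, randomise strip positions among treatments, and run complete donor sets so that lost time leaves a balanced study.

Rehearse on long offcuts first, choosing an overload that the weakest group survives. Also compare loaded and unloaded offcuts by trypsin digestion or collagen hybridising peptide staining, which covers molecular damage without costing beamtime.

If the pilots break with little warning, use continuous ramps and compare fibril strain at yield. In that case, check whether processing has shifted the D-period at preload and, if so, compare absolute periods at yield, since fibrils that start shorter show more strain on reaching the same period. If the bank's real concern is gradual graft stretching, use 1,000 cycles at 1 Hz to a common stress instead. Either way, bring spare grips so that you can mount the next strip during each run.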